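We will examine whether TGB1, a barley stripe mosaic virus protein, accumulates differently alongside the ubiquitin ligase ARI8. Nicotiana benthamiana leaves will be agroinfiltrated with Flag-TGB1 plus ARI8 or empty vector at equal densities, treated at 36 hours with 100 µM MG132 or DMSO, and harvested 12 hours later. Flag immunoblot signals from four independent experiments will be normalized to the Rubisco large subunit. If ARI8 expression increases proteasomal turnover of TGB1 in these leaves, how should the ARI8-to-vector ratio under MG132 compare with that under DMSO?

The ARI8-to-vector ratio should be higher under MG132 than under DMSO, moving from below one towards one. With the proteasome active, ARI8 speeds the removal of TGB1 and lowers its level. Inhibiting the proteasome reduces that extra loss, so TGB1 should gain proportionally more with ARI8 than with vector. Rescue may be partial, because inhibition is incomplete and covers only the last 12 hours.

An overexpressed ligase might lower other co-expressed proteins too. That would matter for a claim that ARI8 selects TGB1 specifically, but we are asking only whether it increases proteasomal turnover of TGB1, and the prediction is the same whether or not other proteins share that fate. A general drop in expression, such as competition for translation, should persist under MG132 and leave the two ratios similar. Effects of the drug common to both infiltrations largely cancel within the ratio.

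We will compare the paired ratios on a log scale across the four experiments, and read a consistent rise under MG132 as support for ARI8 promoting proteasome-dependent loss of TGB1 in these leaves.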